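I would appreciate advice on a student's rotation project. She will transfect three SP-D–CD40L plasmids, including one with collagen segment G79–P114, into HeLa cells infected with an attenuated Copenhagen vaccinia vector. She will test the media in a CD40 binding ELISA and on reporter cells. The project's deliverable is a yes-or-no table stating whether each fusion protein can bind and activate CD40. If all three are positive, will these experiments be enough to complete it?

Yes, they will. Her table asks what each protein can do, and infection followed by transfection is enough to establish binding and activation.

Extra work is needed when this screen is used to choose a recombinant virus. In Copenhagen vaccinia and HeLa cells, the G79–P114 designs rank above a collagen-free linker design as plasmids and below it as viruses, because their protein yield is lower. That difference in supply does not undo a demonstration that the protein works, and she is making no claim about viral output.

Have her collect all the media at the same time, including medium from infected cells given an empty plasmid. She should run dilution series in both assays, with a known active CD40L as the positive control. Wells without receptor and reporter cells lacking CD40 will check specificity, and an immunoblot will confirm that each fusion is secreted. After repeating with independent transfections, she should enter a yes for each fusion that shows specific, dose-dependent binding and activation, and write up the project.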